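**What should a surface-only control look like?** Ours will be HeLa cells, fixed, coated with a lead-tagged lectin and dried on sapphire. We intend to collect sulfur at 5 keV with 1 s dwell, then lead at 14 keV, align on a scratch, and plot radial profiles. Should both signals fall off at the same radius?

**Best answer:** That depends on the specimen surviving its first measurement unchanged. When imaging alters an object, consecutive pictures can differ even for things that started in the same place.

Despite fixation and drying, cells can contract during a 5 keV scan. Your lead profile could then end short of the sulfur profile, making a true surface control look internal. Aligning on the scratch won't restore the cell's shape. The cause may be dose, but the size is unestablished and other groups' experience is mixed.

Collect lead at 14 keV first and sulfur last, cutting the sulfur dwell to the minimum that shows an edge on a spare cell. Check for contraction with photographs before and after, and look for distortion along the slow scan axis. If the sulfur edge has shifted by more than about a beam width, use the initial photograph as your boundary.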